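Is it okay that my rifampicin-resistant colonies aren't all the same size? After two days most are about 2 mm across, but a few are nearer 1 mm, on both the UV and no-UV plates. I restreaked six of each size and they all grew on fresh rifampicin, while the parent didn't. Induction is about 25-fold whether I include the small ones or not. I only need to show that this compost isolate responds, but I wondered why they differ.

Yes, that's normal, and your result stands. Both sizes regrow on fresh rifampicin while the parent doesn't, and the induction is about 25-fold either way, so you have good evidence that the isolate responds to UV.

The sizes most likely differ because the colonies carry different mutations. Rifampicin resistance usually comes from changes in rpoB, which encodes the RNA polymerase subunit that the drug binds. Many different substitutions will do the job, but some make this essential enzyme work less well, slowing growth, and others give only partial protection at the concentration in your plates. Some colonies may also just have started growing later. Since small ones appear on the no-UV plates too, there's no reason to blame UV damage.

Count both sizes, using the same incubation time for every plate, and report mutant frequency per viable cell with and without UV. If this was a single experiment, aim for three independent cultures in all, because spontaneous counts can jump when a mutant happens to arise early. A sentence saying that colony size varied and that both classes were confirmed resistant is enough for the write-up.

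If you're curious, streak a few of each side by side on plates with and without rifampicin. Those that stay small on both have a general growth cost, while those that are small only on the drug are probably less resistant.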